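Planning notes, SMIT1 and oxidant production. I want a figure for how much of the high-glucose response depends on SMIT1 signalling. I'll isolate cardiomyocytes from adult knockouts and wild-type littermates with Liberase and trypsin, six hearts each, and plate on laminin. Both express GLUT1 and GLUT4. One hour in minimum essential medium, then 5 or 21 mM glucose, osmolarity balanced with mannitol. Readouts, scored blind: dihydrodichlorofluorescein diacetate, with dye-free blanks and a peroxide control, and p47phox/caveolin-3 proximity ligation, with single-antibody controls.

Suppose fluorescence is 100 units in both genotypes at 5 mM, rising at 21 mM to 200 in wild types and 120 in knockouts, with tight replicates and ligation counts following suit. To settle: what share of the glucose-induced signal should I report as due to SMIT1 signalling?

Your wild types rise by 100 units and your knockouts by 20 from the same baseline, so deletion removes 80 of the 100 induced units. Before assigning that to SMIT1, I would ask whether the knockouts simply take up less glucose and so receive a weaker challenge. For that to explain the result, SMIT1 would have to carry a large share of glucose entry. It is primarily a myo-inositol transporter with low affinity for glucose, whereas GLUT1 and GLUT4 carry the bulk of cardiomyocyte uptake and are present in both genotypes. Its share should be far too small to account for this loss.

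The other concern is whether lifelong deletion changes dye handling or the general ability to generate a signal. That would need to compress the response fivefold while leaving the baseline untouched. Comparable peroxide responses would argue against a dye problem, and the ligation counts already show the same pattern without relying on the dye. Altered inositol handling could be part of how SMIT1 acts, so the experiment establishes dependence without specifying the signalling step.

I would report that about 80% of the glucose-induced fluorescence increase is SMIT1-dependent, calculated as (100 − 20)/100, with a confidence interval derived from the hearts. Use blank-subtracted values, and give the ligation result separately as supporting evidence for reduced NOX2 assembly. The remaining 20% persists without SMIT1. Keep the percentage attached to the fluorescence signal, since this dye does not measure absolute oxidant production.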